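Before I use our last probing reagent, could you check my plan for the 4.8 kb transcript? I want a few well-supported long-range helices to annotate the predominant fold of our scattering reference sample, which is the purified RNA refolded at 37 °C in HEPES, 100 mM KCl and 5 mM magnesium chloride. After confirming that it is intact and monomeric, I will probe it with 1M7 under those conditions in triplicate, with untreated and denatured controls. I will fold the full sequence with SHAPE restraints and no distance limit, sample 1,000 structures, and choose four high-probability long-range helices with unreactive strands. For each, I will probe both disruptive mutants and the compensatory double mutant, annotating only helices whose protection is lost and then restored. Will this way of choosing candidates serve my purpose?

Requiring high pairing probability and two unreactive strands will favor stable helices that most molecules share. A helix that forms in a fifth of the molecules and lies open in the rest will look reactive, and you will pass it over. That would matter if you were cataloguing alternative conformations, but you want a few features of the predominant fold, so the filter leans the right way. Nor does it matter that the RNA might fold differently in cells, since the refolded material is itself your scattering reference.

The prediction is less secure than its probabilities suggest. Across 4.8 kb there are many possible partners, and 1M7 reports whether a nucleotide is constrained without saying what holds it. Your 1,000 structures all come from one energy model, so they can agree and still be wrong. However, you use them only to nominate candidates. If two strands are protected by separate local contacts, there is little reason for a mutation in one to repair the damage done by a mutation in the other. Loss of protection in both single mutants, followed by restoration in the double, tests the pairing directly. Pairing between two copies of the RNA could also pass that test, but your check that the sample is monomeric makes this unlikely.

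Could a rare helix pass and be mistaken for a common one? Breaking it should disturb mainly the few molecules that contain it, producing little change in average reactivity. A clear loss and recovery is much easier to explain with a well-populated helix, and your triplicates and controls show how much variation is noise. The likelier error is rejecting a real helix because its double mutant misfolds. That would cost you an annotation without making the others wrong.

I would not count on all four candidates passing, but I would be confident in those that do, and you have no need for a complete list. Your selection serves your purpose, so use the reagent as planned.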